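Desthiobiotin, a tag for catching molecules on beads, can spoil a search for a drug's RNA targets. Built into a light-activated probe, it raises the haul of irrelevant RNA until the true partner is lost, probably because tag or linker binds RNA weakly. My note to self is that whatever I attach also takes part in binding.

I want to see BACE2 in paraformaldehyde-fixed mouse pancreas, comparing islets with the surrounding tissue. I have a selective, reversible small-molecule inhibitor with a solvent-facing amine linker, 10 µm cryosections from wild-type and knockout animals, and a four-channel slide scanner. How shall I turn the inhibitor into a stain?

My inhibitor corresponds to the drug, and a dye of similar bulk to the capture tag. New contacts could paint cells that lack BACE2, while lost ones could hide it. The RNA workers can add their tag after crosslinking, but my inhibitor forms no permanent bond, so I need a conjugate that binds well as a whole.

For one inhibitor of the related BACE1, even with an exposed linker, the rhodamines Alexa488 and Alexa568 beat Alexa647 over a hundredfold in potency. The Alexa647 version stains live overexpressing cells and fails on fixed ones. That ranking may not transfer, but it tells me to select on binding before autofluorescence.

I'll start with Alexa488 and compare conjugate and parent in one assay. Then I'll try 100 to 300 nM on fixed pancreas, accepting it only if the staining is missing from knockout sections and from those preincubated with 2 µM free inhibitor.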